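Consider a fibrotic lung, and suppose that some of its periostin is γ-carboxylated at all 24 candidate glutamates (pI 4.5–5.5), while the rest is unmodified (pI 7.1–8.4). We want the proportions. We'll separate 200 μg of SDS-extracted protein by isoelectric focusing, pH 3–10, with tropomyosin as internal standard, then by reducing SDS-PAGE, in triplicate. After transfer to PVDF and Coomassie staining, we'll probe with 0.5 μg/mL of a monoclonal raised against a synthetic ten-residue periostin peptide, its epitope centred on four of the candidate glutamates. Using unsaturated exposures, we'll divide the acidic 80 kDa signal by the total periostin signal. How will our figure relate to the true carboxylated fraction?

Our ratio needs both forms to give about the same signal per molecule, so let's draw what the antibody sees. A linear epitope has roughly five to eight important residues, and ours centres on four glutamates, presumably unmodified in the immunising peptide. In the acidic form, every one gains a carboxyl group. We've added bulk and about four negative charges to the middle of the binding site, and denaturation won't undo that.

How much affinity could we afford to lose? Our 0.5 μg/mL is about 3 nM antibody. With an illustrative dissociation constant of 1 nM, we'd occupy roughly 75% of unmodified sites. A hundredfold weakening gives 3% occupancy before washing, so a true 50:50 mixture would read as about 4% carboxylated. Four central changes could easily cost more than that.

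The two forms might also focus or transfer with different efficiencies, but both lie within our gradient, and a roughly twofold recovery difference is small beside this loss of binding.

Our figure will therefore severely underestimate the carboxylated fraction, probably reading near zero even if that form is abundant. We should use an antibody against a region with no candidate glutamates, shared by the splice variants, before interpreting an empty acidic region.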